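A soil microbiologist would naturally expect a reputedly stable marker plasmid to stay put. Yet some wild Rhizobium strains lose it while multiplying without antibiotic. Their unmarked descendants are missed on selective plates, so a strong competitor appears weak.

Cell biologists similarly trust hamster lines that cannot make the surface sugar heparan sulfate. Yet producers, whose source is unknown, can come to dominate the culture and spoil it as a negative control. The common pattern is that a propagated stock no longer matches its label.

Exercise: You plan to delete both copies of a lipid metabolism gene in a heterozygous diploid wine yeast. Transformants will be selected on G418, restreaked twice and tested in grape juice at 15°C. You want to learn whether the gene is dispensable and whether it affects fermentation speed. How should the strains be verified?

Solution: These strains also pass through many generations before testing, and their label, "parent minus one gene", may become untrue. Here, though, rechecking the marked locus is insufficient, because the change may lie around it.

In Candida albicans, independent PCR-confirmed nulls can all lose heterozygosity over much of a chromosome, possibly because other cells die of the deletion. Suspect this in wine yeast too. Concordant clones could conceal an essential gene, or owe their fermentation speed to newly homozygous variants.

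To find out, sequence the immediate parent, each null and control edits made identically, including single-allele deletions. Scan every chromosome for allele fractions shifting from 0.5 to 0 or 1. Call the gene dispensable under these conditions if nulls retain heterozygosity and lack other suspect changes. Otherwise, restrict viability claims to the altered background, and ferment each null beside its own add-back.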